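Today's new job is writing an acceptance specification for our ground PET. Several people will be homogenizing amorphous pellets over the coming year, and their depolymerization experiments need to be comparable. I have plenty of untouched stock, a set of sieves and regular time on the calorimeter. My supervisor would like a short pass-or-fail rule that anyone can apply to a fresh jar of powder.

A crystallinity limit would be easy to write, but it would admit jars in which homogenizing has stiffened the amorphous phase. That rigid amorphous fraction (RAF) hydrolyzes less readily than the mobile fraction (MAF) it came from. The giveaway is a shorter heat-capacity step at the glass transition, so my rule must include that height.

I'll require three calibrated first heatings of each jar and of the stock, at 10 °C/min. The form will take the baseline separation at mid-transition in W/g and multiply by six to give ΔCp in J/(g·K). It will then compute MAF = ΔCp/0.405, Xc = (melting enthalpy − |cold-crystallization enthalpy|)/(140 J/g), and RAF = 1 − Xc − MAF.

Provisionally, a jar passes when MAF and RAF each lie within five percentage points of the stock and Xc lies within three. Those limits aren't validated. I should compare them with our repeatability, then see whether product release follows MAF in size-matched powders ground with and without freezing. That matters also because a bulk scan could overlook an altered surface.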